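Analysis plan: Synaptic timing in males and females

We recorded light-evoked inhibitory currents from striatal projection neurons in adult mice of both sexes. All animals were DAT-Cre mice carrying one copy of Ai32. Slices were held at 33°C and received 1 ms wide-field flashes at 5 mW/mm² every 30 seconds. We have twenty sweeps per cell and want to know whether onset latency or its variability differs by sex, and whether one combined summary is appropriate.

Latencies need to be separated by expression route when some animals receive ChR2 from a virus and others from a reporter allele. The reporter can add a consistent delay, presumably through lower expression, while jitter stays similarly low. Such a delay could be mistaken for a biological difference. Here, every animal carries the same driver and one copy of the same reporter, so there is no route difference to account for. We will compare the sexes directly.

For each sweep, we will measure the interval from flash onset to current onset. Each cell will contribute a mean latency and a jitter value, defined as the standard deviation of those intervals. We will inspect latency against sweep number for drift, then compare the sexes on each measure using Mann–Whitney tests and confidence intervals, checking that no single animal drives the result.

If the intervals exclude differences large enough to matter, we will report a combined summary. Otherwise, we will report each sex separately, with no adjustment for ChR2 delivery.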